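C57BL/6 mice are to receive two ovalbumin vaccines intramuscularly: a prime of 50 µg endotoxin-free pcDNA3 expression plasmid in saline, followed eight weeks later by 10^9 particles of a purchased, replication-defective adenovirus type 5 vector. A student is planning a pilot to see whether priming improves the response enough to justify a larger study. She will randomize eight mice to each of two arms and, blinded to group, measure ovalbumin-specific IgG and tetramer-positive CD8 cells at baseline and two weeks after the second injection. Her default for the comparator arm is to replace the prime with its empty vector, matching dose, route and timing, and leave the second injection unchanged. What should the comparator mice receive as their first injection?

The comparator has to show what the adenovirus achieves without earlier exposure to ovalbumin. Empty pcDNA3 removes the antigen, but it isn't inert, so I need to consider whether its other effects could distort the comparison.

Its bacterial backbone carries unmethylated CpG motifs, and the DNA can trigger cytosolic sensors even without endotoxin. The resulting interferon could alter adenoviral expression if the injections were close together. However, that response subsides over days, and the gap is eight weeks. Any lingering effect of the DNA or needle injury would also be shared by both arms.

The backbone also expresses neomycin phosphotransferase from an SV40 promoter, so the mice may respond to that foreign protein. This would matter if the boost expressed it too, but a standard adenoviral ovalbumin vector has no need for that marker, and both arms receive the same cassette anyway. A CMV promoter common to plasmid and virus isn't translated, so it supplies no shared antigen. Nor does the plasmid encode adenoviral capsid proteins that could raise neutralizing antibodies.

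Could the empty vector contribute directly to either readout? It encodes no ovalbumin, so I expect neither specific IgG nor tetramer-positive cells from it. Comparator mice should be making a primary response at the final sampling, which is the reference she needs.

Saline would combine the effects of DNA exposure and antigen priming in one difference. A third arm could separate them, but that wouldn't help her decide whether ovalbumin priming merits a larger study.

I would keep her default: 50 µg of endotoxin-free empty pcDNA3 in the same volume of saline, given intramuscularly eight weeks before the unchanged adenovirus injection.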